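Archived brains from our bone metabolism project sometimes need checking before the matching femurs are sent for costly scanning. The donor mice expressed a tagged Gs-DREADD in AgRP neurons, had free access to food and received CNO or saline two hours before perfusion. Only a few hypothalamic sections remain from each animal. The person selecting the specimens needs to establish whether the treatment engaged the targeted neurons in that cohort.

Most people would reach for c-fos, but here Gs can drive days of feeding without detectably inducing it.

1. Spend the sections on phosphorylated CREB (pCREB) and the tag first. In AgRP neurons, pCREB reports Gs activation, whereas c-fos reports Gq.
2. Calculate 100 × double-positive cells / tagged cells per mouse, because a rise over saline supports engagement. Let pilot pCREB variability and effect size determine how many brains you stain.
3. Check c-fos on leftovers, since the evidence is slim. Keep femurs from c-fos-negative mice, whose receptors may have worked.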